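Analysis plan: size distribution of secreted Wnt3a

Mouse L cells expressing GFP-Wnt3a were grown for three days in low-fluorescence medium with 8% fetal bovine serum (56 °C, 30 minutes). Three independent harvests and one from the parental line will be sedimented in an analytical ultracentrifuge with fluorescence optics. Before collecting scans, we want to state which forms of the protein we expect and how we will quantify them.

We predict mostly high-molecular-weight (HMW) Wnt3a and a weak 7 S peak. The presence of serum might suggest that the complex with its carrier, afamin, will dominate, but treatment at 56 °C impairs formation of that complex. Even intact serum leaves about half the signal in HMW assemblies.

The size of the heating effect is uncertain for our lot, so we will measure it.

1. We will condition parallel cultures with unheated serum, heated serum, and heated serum plus purified afamin, using one lot throughout.
2. We will spin the media at 42,000 rpm and 20 °C, unconcentrated and without detergent.
3. We will fit c(s) and convert to s20,w using measured density and viscosity.
4. We will treat the 4.2 S peak shared with parental medium as background, then compare area fractions near 7.0 S (afamin complex) and from the probable trimer near 9.6 S upward (HMW).

A 7 S loss that afamin reverses would support carrier damage. We will not label HMW material inactive, since it appears to retain signaling activity and can be dissociated by Wnt-binding proteins.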